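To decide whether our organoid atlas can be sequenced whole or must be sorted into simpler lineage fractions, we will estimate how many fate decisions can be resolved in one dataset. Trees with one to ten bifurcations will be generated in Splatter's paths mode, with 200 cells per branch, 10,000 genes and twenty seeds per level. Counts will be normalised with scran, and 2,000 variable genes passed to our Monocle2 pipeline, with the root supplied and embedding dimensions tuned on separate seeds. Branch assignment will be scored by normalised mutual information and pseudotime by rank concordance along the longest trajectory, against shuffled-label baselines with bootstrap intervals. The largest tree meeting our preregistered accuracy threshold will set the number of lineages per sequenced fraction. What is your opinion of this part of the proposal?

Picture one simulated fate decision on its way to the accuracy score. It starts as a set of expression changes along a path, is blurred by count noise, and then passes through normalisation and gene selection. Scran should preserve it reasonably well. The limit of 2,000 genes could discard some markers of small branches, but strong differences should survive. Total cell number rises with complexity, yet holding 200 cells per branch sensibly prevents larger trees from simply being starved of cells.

But where does that path end up relative to the others? Nothing in Splatter steers it away from earlier branches. Reasoning cannot say how much this matters; it took experimental testing of paths mode, so far limited, to suggest that non-adjacent segments increasingly crowd together as bifurcations are added, and that Monocle2 is particularly prone to errors from these short-circuits.

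Left unchanged, the study would probably show accuracy sliding with tree size, with tight intervals and scores above the shuffled baseline. We would read the threshold crossing as the number of fates one dataset can hold, and sort accordingly, when it might only mark where the simulated trees become tangled.

Before scoring, I would measure the fraction of nearest-neighbour edges joining branches with no shared branchpoint, in normalised expression and in the embedding. I would set the limit only from trees where such edges are rare, using similarly checked PROSSTT trees at 200 cells per branch wherever Splatter fails.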